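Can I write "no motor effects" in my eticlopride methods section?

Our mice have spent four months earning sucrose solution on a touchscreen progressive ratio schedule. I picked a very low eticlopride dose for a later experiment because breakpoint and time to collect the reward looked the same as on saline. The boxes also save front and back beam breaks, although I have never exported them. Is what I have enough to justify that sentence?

Best answer: Export the beam data first. Both measures you checked are heavily rehearsed, cued behaviours. Those can survive a degree of dopamine blockade that already reduces spontaneous movement, so a mouse may fetch its sucrose promptly yet move around much less in between.

For every session, calculate front breaks per minute and back breaks per minute. You need rates because sessions end when the mouse gives up. Subtract each mouse's saline rate from its eticlopride rate, using saline days from this same experiment, and report the mean difference and confidence interval for each beam.

If rates fall, write that the dose reduced activity without detectably changing task performance. A drop at both ends suggests general motor suppression, whereas a drop only near the screen points more towards reduced engagement. If rates hold with narrow intervals, you can say that you detected no locomotor change under these conditions.

The evidence for this difference in sensitivity is thin, and protection by training is only a plausible explanation. Recheck if you change the dose or injection delay.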